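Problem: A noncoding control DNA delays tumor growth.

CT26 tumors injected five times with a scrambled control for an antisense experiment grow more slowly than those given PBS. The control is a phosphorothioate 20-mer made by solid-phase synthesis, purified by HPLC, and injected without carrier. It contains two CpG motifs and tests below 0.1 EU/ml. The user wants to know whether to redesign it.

Most people would first replace the CpG motifs, and that is the right move here. Repurifying with Triton X-114 takes priority when DNA is isolated from bacteria, because kit-purified plasmid can carry immunostimulants that an endotoxin assay misses. This oligonucleotide was made chemically, so there is no bacterial lysate to carry over.

Order a control of the same length and chemistry with each CpG reversed to GpC. Compare its growth curves with those for the original control at equal dose and for PBS. Loss of the delay supports CpG-driven stimulation.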